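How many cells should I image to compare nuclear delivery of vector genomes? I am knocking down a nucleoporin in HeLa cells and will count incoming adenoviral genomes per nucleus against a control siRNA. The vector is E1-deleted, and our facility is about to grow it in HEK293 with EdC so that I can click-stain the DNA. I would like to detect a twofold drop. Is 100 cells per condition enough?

You can only count genomes that took up label in the producer cells, and adenoviral DNA made in HEK293 takes up too little EdC to be useful. The titer may look fine while both conditions give almost no spots. No sample size fixes that.

Ask for 5-vinyl-2′-deoxyuridine (VdU) instead, at 50 µM from hour 4 until harvest. Detect it in fixed samples with fresh acridine orange–6-methyl-tetrazine (50 µM in PBS, 4 hours, 37°C). You need that intercalating probe, as regular tetrazine dyes react too poorly. Keep antibodies in red or far red.

Have the facility try coverslips first, titrating VdU and checking infectious yield. Staining should overlap viral DNA-binding protein and beat a no-VdU control. Next, find the share of purified hexon-positive particles that stain, thresholding against unlabeled particles treated with the same probe.

Now you can plan numbers. Expected spots per nucleus are roughly delivered genomes multiplied by that share. Confirm that single genomes stand out above HeLa nuclear background, then size the experiment from variation between independent pilot transfections.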